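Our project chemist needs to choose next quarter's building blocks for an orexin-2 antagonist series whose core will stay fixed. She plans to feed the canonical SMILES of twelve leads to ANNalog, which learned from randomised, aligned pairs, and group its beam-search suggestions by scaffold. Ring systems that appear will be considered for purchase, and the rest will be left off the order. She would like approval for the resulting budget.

Running canonical strings through beam search is routine, but here it misses most of even the known scaffolds. The order would exclude ring systems merely because of how the leads were written. For this model and kind of series, core-first inputs roughly double beam-search recall. Sampling from them does better, reaching about a fifth of known scaffolds per input, and a forced core approaches a quarter.

She should locate the core in each lead, permute the atoms with RenumberAtoms and export with canonical=False. For each lead she needs one string that starts with the complete core, as verified by _smilesAtomOutputOrder. Decoding should continue from those core tokens, with the building-block attachment points left open, for 5,000 multinomial samples per lead.

She can then pool the valid products, group them by Bemis–Murcko scaffold and assess them for synthesis. Even this run will miss many scaffolds, so absence alone should not veto a ring system with other support. Regenerate the suggestions with the core first and forced, and set the budget from that pool.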